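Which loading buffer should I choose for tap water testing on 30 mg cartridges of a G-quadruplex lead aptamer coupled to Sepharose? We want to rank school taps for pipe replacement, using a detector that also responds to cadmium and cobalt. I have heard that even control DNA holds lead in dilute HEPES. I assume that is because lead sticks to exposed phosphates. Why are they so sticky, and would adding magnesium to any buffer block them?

The usual approach is to pick a dilute buffer that gives good retention, but 30 mM HEPES retains lead on control DNA too and fails to separate it from cadmium and cobalt.

The reason is less certain than you assume. Magnesium blocking nonspecific sites is plausible, but those sites could be largely on the Sepharose, and magnesium may instead steady the aptamer's fold. Adding it to any buffer will not do: control DNA still holds lead in Tris with sodium, potassium and magnesium at pH 7.4.

Use only 5 mM MgCl₂, pH 6.0. Condition with 5 mL, load 1 mL of adjusted water and wash with five 1 mL portions, all at 4 °C. Elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, pausing seven minutes each. Recovery largely holds in tap water, but copper accompanies lead, so check your detector's response to it.

Run unspiked water and water spiked with 30 ng each of lead, cadmium and cobalt on aptamer and poly-T cartridges. Start ranking taps once added lead returns at about 70–80%, with competitors and control lead below about 15%.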